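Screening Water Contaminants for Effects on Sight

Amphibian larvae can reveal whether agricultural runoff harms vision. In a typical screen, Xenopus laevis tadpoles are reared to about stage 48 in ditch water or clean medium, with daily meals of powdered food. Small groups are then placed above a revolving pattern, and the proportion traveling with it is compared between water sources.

Ordinarily, feeding continues up to testing. Well-fed tadpoles, however, often move too little to show a direction. Counting them as failures mimics visual damage, while excluding them shrinks the sample. Instead, transfer every group to food-free water of its assigned type about 24 hours beforehand, test without food, and feed straight afterward. The practice of feeding before and during avoidance training does not apply here. Because the ideal interval is unknown, confirm in a pilot that both exposed and control animals stay healthy and that most swim.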